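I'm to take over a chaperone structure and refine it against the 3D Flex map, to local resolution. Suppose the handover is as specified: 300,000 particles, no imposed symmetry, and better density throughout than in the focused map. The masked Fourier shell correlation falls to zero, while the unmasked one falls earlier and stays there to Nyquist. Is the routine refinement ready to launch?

I'd be trusting agreement between two results with a processing step in common, and such a step can push both the same wrong way. I'm reminded of herpesvirus polymerase inhibitors and deletion, which all falsely tie a host response to replication, possibly because all reduce viral RNA.

My common step is the deformation model, which probably can put correlated noise into both half-maps. A tight mask could hide that, and I'd then have to limit the flexible map to coarse fitting and refine against the focused one.

But correlation hidden by a mask would reappear without it, as a high-frequency plateau or bump. This unmasked curve stays at zero, and the density improves. That doesn't prove the map free of all bias, but those are the conditions for using it. I'll launch the refinement as written.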